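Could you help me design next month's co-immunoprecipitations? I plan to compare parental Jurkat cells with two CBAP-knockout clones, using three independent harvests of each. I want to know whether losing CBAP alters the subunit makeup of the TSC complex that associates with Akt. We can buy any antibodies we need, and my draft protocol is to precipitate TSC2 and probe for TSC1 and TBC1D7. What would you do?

Change the bait to Akt. In Jurkat cells, CBAP knockout increases TSC1 in pan-Akt pulldowns, yet precipitating TSC2, TSC1 or TBC1D7 reveals no difference. Your draft would therefore miss the effect. The likely reason, still unproven, is that unchanged complexes swamp the small Akt-bound fraction.

Lyse each harvest in buffer containing 1% Triton X-100 and 1% deoxycholate. Incubate equal amounts of protein with an antibody against total Akt or with control IgG. If there is lysate to spare, run your TSC2 pulldown alongside.

Blot the eluates for Akt, TSC2 and TSC1, then calculate TSC1/TSC2 and TSC2/Akt for every lane. Compare each clone with the parental cells from the same harvest. A higher TSC1/TSC2 with steady TSC2/Akt means the recovered pool has a different composition. If the two subunits fall together, report reduced binding.

These ratios won't tell you whether Akt removes TSC1 or captures TSC2 that already lacks it. Describe a shift as altered composition, and base that conclusion on the Akt eluates even if the TSC2 lanes are identical.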